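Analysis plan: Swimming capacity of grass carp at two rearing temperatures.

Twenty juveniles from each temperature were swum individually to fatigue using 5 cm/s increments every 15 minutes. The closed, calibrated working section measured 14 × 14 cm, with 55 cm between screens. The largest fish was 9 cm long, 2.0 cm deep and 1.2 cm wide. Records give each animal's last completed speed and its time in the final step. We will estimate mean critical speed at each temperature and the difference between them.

Confinement can depress critical speed when fish fill close to a tenth of the section or have under four body lengths of room. Here the largest cross-section is π × 2.0 × 1.2 / 4 = 1.9 cm², about 1% of 196 cm² and below the 2% recommended for accurate work. The section is also six body lengths long. The ordinary analysis therefore applies.

Each critical speed will equal the last completed speed plus 5 cm/s × (minutes in the final step / 15). We will report both means and their difference with 95% confidence intervals.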